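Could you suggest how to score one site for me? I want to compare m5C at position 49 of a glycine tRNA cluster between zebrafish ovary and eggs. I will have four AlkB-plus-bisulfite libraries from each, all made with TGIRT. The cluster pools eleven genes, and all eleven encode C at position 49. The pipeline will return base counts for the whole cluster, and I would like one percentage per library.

Use the pooled counts directly. Pooling can produce false m5C when some expressed members encode U at the site and those transcripts are read as C. All eleven of your genes encode C, so that cannot happen here, and there is no dilution to correct or any need to separate members. Make the routine check that neighbouring unmethylated cytosines convert well, since position 49 lies in a stem. For each library that passes, calculate 100 × C/(C+T), report it as the m5C estimate, and compare the four ovary values with the four egg values.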